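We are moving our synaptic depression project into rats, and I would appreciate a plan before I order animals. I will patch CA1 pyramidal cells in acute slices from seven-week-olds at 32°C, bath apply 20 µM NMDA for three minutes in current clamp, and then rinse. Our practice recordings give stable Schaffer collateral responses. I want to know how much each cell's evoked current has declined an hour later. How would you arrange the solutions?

Prepare three lines, because the rinse should begin with the antagonist APV. In young adult mouse slices, even your brief dose can leave some neurons permanently depolarized after a simple rinse. Residual NMDA probably keeps driving receptors whose magnesium block has been relieved. Discarding those cells could leave you studying only the resistant ones.

Make all solutions in carbogenated ACSF with 1.3 mM Mg²⁺ and 1 mM sodium ascorbate, flowing at 3 mL/min. After the baseline, deliver your three minutes of NMDA, immediately follow with 100 µM APV for five minutes, and finish in ACSF. Prime the lines and match their delays so that APV arrives as NMDA delivery ends. Earlier arrival can prevent the depression.

Give time-matched controls only the APV step. Going by mice, expect a few minutes of firing, a return to near resting potential, and currents roughly a third smaller at one hour.

These settings have not been optimized, and rats may differ. In your first recordings, count the cells that fail to repolarize in each group and confirm that depression develops.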